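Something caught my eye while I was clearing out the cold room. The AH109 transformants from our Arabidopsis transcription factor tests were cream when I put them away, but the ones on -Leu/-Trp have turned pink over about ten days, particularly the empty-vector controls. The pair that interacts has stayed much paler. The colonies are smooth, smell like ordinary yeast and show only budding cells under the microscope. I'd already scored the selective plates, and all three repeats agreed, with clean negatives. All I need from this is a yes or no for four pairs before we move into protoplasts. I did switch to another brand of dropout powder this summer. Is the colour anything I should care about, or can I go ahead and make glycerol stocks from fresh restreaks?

Go ahead and make the stocks. The pink is normal for AH109 and doesn't affect your scores.

The strain's own ADE2 gene is defective, and its working copy is a GAL4-driven reporter. Without an interaction, cells that run short of adenine accumulate a red pigment derived from an intermediate in the blocked pathway, and the colour deepens during storage. An interacting pair switches ADE2 on and stays paler, so your pattern agrees with the selective plates. The new powder may contain less adenine, which would bring the colour out sooner, but nothing you describe suggests contamination.

For the stocks, I would do the following:

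1. Restreak each pair and its controls on -Leu/-Trp and grow for two to three days at 30°C. This keeps both plasmids without selecting for reporter activity.
2. Pick a typical colony, ideally from each of two independent transformants. Pink ones are fine, but avoid an odd white colony or sector in a pink streak, since it may be a petite or carry another adenine pathway mutation.
3. Grow overnight in liquid -Leu/-Trp. Extra adenine hemisulfate, to about 50 to 100 mg/l, reduces the pigment and helps growth, but keep it out of any -Ade test medium.
4. Mix with an equal volume of sterile 50% glycerol and freeze at -80°C. To revive, scrape a little from the frozen surface onto -Leu/-Trp without thawing the tube.

Three concordant repeats with clean negatives give you your yes or no for the four pairs, so you can move on to protoplasts without repeating anything.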